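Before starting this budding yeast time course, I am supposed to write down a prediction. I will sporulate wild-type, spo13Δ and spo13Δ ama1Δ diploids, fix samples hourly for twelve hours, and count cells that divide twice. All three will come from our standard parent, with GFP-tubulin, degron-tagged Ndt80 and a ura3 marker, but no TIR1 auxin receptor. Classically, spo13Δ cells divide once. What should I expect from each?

The classical expectation comes from cells with an unmodified regulator, and mine have a modified one. Extra sequence can lower a protein's level even when its intended function is switched off. Whether that matters depends on the rest of the genotype, so it can be silent in the control and decisive in a mutant.

The regulator here is Ndt80, which turns on Ama1 and is in turn removed with Ama1's help. I couldn't deduce the outcome from that loop, but it is known that a degron can drop Ndt80 to about a tenth without TIR1, and that this suppresses spo13Δ. If our construct behaves that way, the wild type will look almost normal, about half the spo13Δ cells will divide twice, and somewhat more of the double mutants will. Assigning all that rescue to ama1Δ would greatly exaggerate its contribution.

My prediction, then, is that the tag does most of the rescuing, although every strain shares it. To test this I will add untagged versions of all three strains, plus ama1Δ in both backgrounds. Untagged spo13Δ and spo13Δ ama1Δ should both divide once. An anti-Ndt80 blot of stage-matched samples should show much less protein in the tagged cells. I will report the deletion's effect as the double mutant's excess over spo13Δ in the same background, across independent cultures, and call it tag-dependent if it vanishes with native Ndt80.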